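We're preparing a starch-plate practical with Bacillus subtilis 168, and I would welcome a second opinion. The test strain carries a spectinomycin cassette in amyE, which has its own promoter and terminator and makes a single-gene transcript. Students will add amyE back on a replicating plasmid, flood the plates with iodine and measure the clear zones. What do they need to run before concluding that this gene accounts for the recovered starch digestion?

They need the standard four strains: the parent, the insertion mutant, the mutant carrying empty plasmid and the mutant carrying amyE.

Extra work is called for when a cassette shuts down other genes on the same transcript. In that situation, adding back one gene can also revive a protein encoded further along, which is known from cipC and Cel48F in Clostridium cellulolyticum. One would then blot the complemented strain before interpreting its recovery. But amyE is transcribed by itself, so your cassette cuts off no operon partners, and there are none for the plasmid to revive.

Have the students spot equal volumes of cultures adjusted to the same density onto starch agar. Keep the two plasmid strains on the same selective medium, and incubate all the plates together. They should record colony diameter before adding iodine, then measure how far the clearing extends beyond each colony, on replicate plates.

When clearing comes back with the amyE plasmid and stays absent with the empty one, they should conclude that amyE is responsible.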